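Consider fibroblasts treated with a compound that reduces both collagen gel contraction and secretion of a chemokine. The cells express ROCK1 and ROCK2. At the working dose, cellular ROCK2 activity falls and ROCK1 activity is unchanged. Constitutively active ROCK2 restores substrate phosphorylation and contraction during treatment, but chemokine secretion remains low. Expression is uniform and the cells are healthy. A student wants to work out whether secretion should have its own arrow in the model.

Write secretion as S = f(R1, R2, X), where R1 and R2 are the kinase activities and X represents other inputs. If a treatment lowered both activities, replacing R2 would leave R1 low, and a failed rescue could simply mean that ROCK1 controls secretion.

Here R1 never fell, and the construct restores R2. No family member remains inhibited, so the persistent drop in S points to X. The ordinary interpretation stands without separate isoform knockdowns. Draw contraction downstream of ROCK2, give secretion its own arrow, and investigate the compound's other actions.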